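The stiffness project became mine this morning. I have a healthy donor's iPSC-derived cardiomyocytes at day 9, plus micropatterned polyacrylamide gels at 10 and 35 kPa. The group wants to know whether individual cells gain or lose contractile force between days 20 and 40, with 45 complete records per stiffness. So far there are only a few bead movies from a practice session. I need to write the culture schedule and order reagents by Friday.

My biggest decision is what to feed after purification. My instinct is to restore glucose, and a quick pilot would encourage me, because that gives bigger, stronger cells on day 20. But those cells subsequently fade and die earlier, particularly on stiff gels, and I could blame stiffness for a decline that the medium helped cause. Lactate can sustain them to the end without a recovery step, perhaps by favoring oxidative metabolism.

From day 12, I will purify for four days in glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate. That then stays as my culture medium. For replating on day 17, I will supplement it with 5 µM Y-27632 and 5% KnockOut Serum Replacement, withdrawing both after 24 hours. Feeds follow every two days through day 40.

I will save each cell's coordinates and record on days 20, 30 and 40 under 1 Hz pacing. I must confirm that the cells follow the stimulus, since those on stiff gels tend to beat ahead of it.

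Even on soft gels, I should expect to keep only about a third. The starting number is the final number divided by retention, so 45 records means about 135 cells at 10 kPa. I will need more at 35 kPa, with a pilot setting the figure.

For analysis, I will divide each force by that cell's day 20 value and take geometric means, as forces are roughly lognormal. Retention goes beside every result, because weak cells dropping out can look like maturation.

The support for this feeding plan is narrow, and other labs' experience is mixed. My pilot will therefore include glucose-fed cells at both stiffnesses, all the way to day 40. I would repeat that check before adopting a fatty acid medium or a disease line, especially a mitochondrial one.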